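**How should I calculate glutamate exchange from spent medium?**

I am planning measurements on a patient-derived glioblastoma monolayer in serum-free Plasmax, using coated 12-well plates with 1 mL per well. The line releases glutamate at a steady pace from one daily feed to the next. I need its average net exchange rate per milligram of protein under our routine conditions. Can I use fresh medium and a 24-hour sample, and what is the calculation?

Yes, those two samples are enough.

The time to worry is when cells remove all the glutamate before you collect the medium. Some established patient-derived glioblastoma monolayers in serum-free Plasmax take up its roughly 100 µM in about 3 hours, and a next-day sample then tells you only how much they were given. That outcome varies from lab to lab, so people measuring uptake should check their own cultures during the first few hours.

Your line, however, releases glutamate steadily across the whole feeding interval. Nothing is being exhausted, and the accumulated amount divided by the elapsed time is the average you want.

1. Prepare replicate culture wells and cell-free wells with the same coating. Give each 1 mL from the same batch of medium.
2. Save an aliquot of that medium and note the feeding time.
3. Incubate all the wells together. After 24 hours, collect the medium, spin out any debris and record the actual interval.
4. Rinse and lyse the cells, then measure protein, subtracting any signal from the coating. If the cells grow appreciably in a day, measure parallel wells at the start too, and use the average protein over the interval.
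5. Assay fresh, spent and cell-free medium in one run, diluting as needed to stay within the standard curve.
6. Calculate the corrected rise as (spent − fresh) − (final cell-free − fresh). This allows for changes that occur without cells.
7. Multiply the corrected rise in µM by the volume in mL, then divide by hours and by milligrams of protein. The result is in nmol per hour per mg.

State your sign convention, since some people write release as positive and others as negative. Repeat with independent cultures, keep your 24-hour collection, and report the result as average net glutamate release.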